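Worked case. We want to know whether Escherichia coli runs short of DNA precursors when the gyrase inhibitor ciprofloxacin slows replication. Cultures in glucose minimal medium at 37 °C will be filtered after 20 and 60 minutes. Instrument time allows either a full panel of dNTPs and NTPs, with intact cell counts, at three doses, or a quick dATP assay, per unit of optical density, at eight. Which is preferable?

The treatment acts on the process that consumes the molecules being measured. When consumption slows and production carries on, a pool tends to grow until feedback or breakdown catches up. Its components need not grow equally, and leakage from dying cells can hide the increase.

Ciprofloxacin blocks replication downstream of ribonucleotide reductase, so modest accumulation is the reasonable prediction. In E. coli the increase can involve the pyrimidines, which a dATP assay would miss. Emptied cells may also continue to scatter light. Eight doses could thus yield a smooth decline in dATP per unit of optical density, and a false diagnosis of starvation.

Choose the full panel. Findings vary among laboratories, so use it to establish whether pools rise in this strain, and which ones. Make one dose the mildest that slows replication, harvest equal cell numbers, and follow viability and DNA content.

Examine summed NTPs per intact cell first. If they are steady, divide each dNTP by that sum, and then divide the treated ratio by the untreated one. If they shift either way, use dNTPs per intact cell, corrected for cell volume, since ciprofloxacin can make E. coli grow into long filaments. Report absolute amounts as well. Slower replication with increases in most dNTPs would argue against a general shortage.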